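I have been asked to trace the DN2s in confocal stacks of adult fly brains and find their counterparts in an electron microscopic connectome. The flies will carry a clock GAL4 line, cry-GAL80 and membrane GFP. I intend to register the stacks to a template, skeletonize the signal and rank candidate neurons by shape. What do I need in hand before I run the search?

First I need to know whose fibers I am skeletonizing. With at least one clock driver, cry-GAL80 leaves s-LNvs and DN1as glowing beside DN2s, so my skeleton could merge several cell types. Every parent group stays on my list until PER and PDF counterstains show it is GFP-free. I'll compare about ten brains each with and without GAL80, keeping settings and a bright, non-stochastic reporter constant. If extra cells remain, I'll set aside their known arbors and call the remainder tentative. I'll then accept a match only after Clk9M-GAL4 with Pdf-GAL80 confirms its branches and endpoints.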